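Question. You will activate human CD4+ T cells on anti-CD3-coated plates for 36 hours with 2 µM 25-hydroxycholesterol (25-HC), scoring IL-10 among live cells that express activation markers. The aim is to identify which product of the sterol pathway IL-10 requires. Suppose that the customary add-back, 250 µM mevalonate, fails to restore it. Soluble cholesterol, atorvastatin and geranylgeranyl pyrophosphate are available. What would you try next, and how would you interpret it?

Model answer. A simple fall in the number of activated cells would not explain the result, since only activated cells are scored. The difficulty lies in locating a requirement by seeing which supplements work. Such mapping assumes that the obstruction stays put whatever is added. A supplement can fail because another obstruction lies beyond it, and can succeed because it clears the obstruction altogether.

Mevalonate may fail because 25-HC also represses later enzymes. If cholesterol then succeeds, the pair of results will seem to prove that only the end product matters, and the intermediates will be discarded without a fair test.

Yet in this system soluble cholesterol restores the SREBP-2 target transcripts suppressed by 25-HC. This unexplained behaviour means that its success may reflect cancelled inhibition. I would therefore try cholesterol with qPCR for LDLR, HMGCS1, FDFT1 and DHCR7, comparing vehicle, each sterol alone and both together within each donor. Alongside, I would impose a different block by titrating atorvastatin around 5 µM, with and without 250 µM mevalonate. A reversible loss of IL-10 would support a need for pathway activity.

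I would infer a probable bypass by cholesterol only if the four transcripts remained low in the rescued cells. Should they recover, I would write that cholesterol counteracted 25-HC and that IL-10 tracked expression of the pathway, leaving the required product unidentified.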